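A label that picks out one cell type in a familiar sample may pick out several in yours, because its validation never included your cells.

Users who move from mouse to rat spleen meet this with CD4. They count it as a T-cell marker, but most of the rat's marginal zone B cells also display it. Identifying T cells through CD3 avoids the overcount.

Users washing cells from the resting mouse abdomen meet it with CD115. This supposed macrophage marker also appears on cells that seem to be dendritic cells, and an additional stain, RELMα, is needed to divide the mixture. Both groups need independent evidence of identity.

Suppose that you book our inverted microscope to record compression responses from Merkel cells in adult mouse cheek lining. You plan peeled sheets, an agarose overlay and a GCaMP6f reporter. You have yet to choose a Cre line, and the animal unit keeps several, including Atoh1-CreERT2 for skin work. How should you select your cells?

Any line would be defining identity on unfamiliar ground, where it could recruit extra populations as those antibodies do. Here the extras would be other epithelial cells, whose activity would inflate your Merkel responses.

Elsewhere in the mouth, Atoh1-CreERT2 can label mostly non-Merkel cells, which themselves respond to compression. For cheek, that is a suspicion to test.

We recommend trying VGLUT3-Cre, which is highly selective in palate, but it needs checking too. Stain cheek whole mounts for GFP and keratin 8, and divide double-positive cells by GFP-positive cells. Score clustered and scattered cells separately, since in gingiva only clusters are reliable. Record individual cell bodies from whichever class proves almost entirely keratin 8 positive.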